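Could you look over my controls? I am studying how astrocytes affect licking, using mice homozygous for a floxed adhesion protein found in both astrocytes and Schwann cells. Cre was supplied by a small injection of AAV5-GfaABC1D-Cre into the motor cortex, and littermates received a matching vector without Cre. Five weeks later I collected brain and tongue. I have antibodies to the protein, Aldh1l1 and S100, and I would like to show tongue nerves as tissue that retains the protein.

The usual approach treats peripheral nerve as unrecombined tissue, and its flaw appears when Cre comes from a body-wide transgene such as Aldh1l1-CreERT2. Tongue Schwann cells express Aldh1l1, and that line can reduce a floxed protein in their nerves. Your Cre, however, came from a small cortical injection, which gives it no meaningful access to those cells. Aldh1l1 is only a staining marker in your experiment. Go ahead with the tongue control, and expect similar staining in both groups.

1. Map the injection site, and measure loss of the protein in Aldh1l1-positive astrocytes there against the control-vector mice.

2. Stain brain and tongue sections in the same run, keeping imaging settings constant between groups.

3. Draw tongue nerve outlines on the S100 channel and record the background-subtracted intensity of your protein inside them.

4. Reduce the measurements to one value per animal and compare the groups.

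Strong nerve staining alongside a depleted injection site can be read in the ordinary way. The antibody worked, and the cortical loss reflects your local deletion.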